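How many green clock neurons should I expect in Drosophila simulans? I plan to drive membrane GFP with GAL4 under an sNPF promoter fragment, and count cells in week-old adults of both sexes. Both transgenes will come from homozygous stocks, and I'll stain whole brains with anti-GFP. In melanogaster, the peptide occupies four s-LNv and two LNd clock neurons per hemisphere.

Best answer: Most people would worry about offspring missing a transgene, but homozygous parents settle that. I'd question using a map of one thing to forecast the reach of another. Labels often cover some subgroups and skip others, which then look smaller than they are. Soon after a mouse heart attack, for instance, a reporter for fibroblast activation leaves most cells containing the activation protein dark, probably because it lags behind.

Your fragment could likewise undercount peptide-containing neurons, inviting a false claim that the species differ.

Even in melanogaster, one sNPF-GAL4 line gives about zero labelled s-LNvs and LNds per hemisphere in females, and under 0.5 of each in males, despite antibody-stained 40xUAS-mCD8::GFP. It probably captures only part of the gene's regulation. For your construct that is grounds for suspicion, so treat four and two as optimistic. Pilot each sex, identify cells with Timeless and PDF antibodies about 20 hours after lights-on, and score GFP within them. Use that count as your forecast.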